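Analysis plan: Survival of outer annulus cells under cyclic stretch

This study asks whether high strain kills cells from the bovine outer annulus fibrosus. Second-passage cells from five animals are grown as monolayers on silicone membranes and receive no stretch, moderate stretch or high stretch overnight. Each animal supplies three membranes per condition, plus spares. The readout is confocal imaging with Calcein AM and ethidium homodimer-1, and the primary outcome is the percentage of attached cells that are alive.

The counts arise from two labeling events. Esterases in living cells convert Calcein AM into green calcein, and ethidium enters cells with damaged membranes and turns their nuclei red. The ratio reflects survival provided that both dyes reach the cells.

In pieces of outer annulus, dense matrix can leave living cells unlabeled and make healthy tissue appear dead, which is why such pieces are pretreated with collagenase. Here the cells form a monolayer in direct contact with the dye solution. That barrier is absent, so we will stain directly and read the counts in the ordinary way.

1. We will use unstretched cultures as live controls and kill one spare culture per animal with 70% ethanol as a dead control.
2. All membranes will be rinsed gently and stained together in serum-free medium in darkness, following the supplier's concentrations and timing for adherent cells.
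3. Acquisition settings will be chosen using both controls and then held constant. We expect live controls above roughly 85% and dead controls near zero, and will investigate any run that misses either mark.
4. Immediately after staining, we will image at least three preselected fields per membrane, avoiding the clamped edges.
5. An analyst blinded to condition will count cells and compute percent viability as 100 × green/(green + red). Any cell with a red nucleus will be scored as dead.
6. Total cells per field will also be reported, because cells that detach during stretching drop out of the percentage.
7. Fields will be averaged by membrane, and membranes by animal and condition. Each stretch level will be compared with the unstretched cultures from the same animal, and paired differences will be presented with 95% confidence intervals.

If the controls pass, a lower green fraction under stretch will be interpreted as reduced survival among attached cells.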